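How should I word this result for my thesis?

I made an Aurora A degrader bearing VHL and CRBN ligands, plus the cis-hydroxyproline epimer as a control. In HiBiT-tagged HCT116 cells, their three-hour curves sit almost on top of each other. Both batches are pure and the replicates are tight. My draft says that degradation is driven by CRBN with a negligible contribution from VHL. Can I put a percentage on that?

Those curves support only "VHL's contribution is unresolved." Your control loses VHL binding, but it may also enter or stay in cells better. Extra compound acting through CRBN could then cover for a large missing VHL contribution.

To get a number, put the parent itself on wild-type HCT116 and matched VHL and CRBN knockouts, ideally several clones of each. Compare potency and record kinetics. Fit the fraction left to F(t) = 1 − Dmax × (1 − exp(−λt)), then find the plateau of λ versus dose, ignoring hooked doses. Provided the knockout plateaus add up to the wild-type one, the fractional drop on deleting VHL is roughly your percentage.

Then test your control. It should overlay the parent in VHL knockouts. Also run CRBN NanoBRET on both compounds, before and after three hours, and calculate IC50(live)/IC50(lysed). A lower ratio for the epimer, with lysed values unchanged, suggests higher exposure. There isn't much evidence on how often that happens, which is why your own pair needs checking.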